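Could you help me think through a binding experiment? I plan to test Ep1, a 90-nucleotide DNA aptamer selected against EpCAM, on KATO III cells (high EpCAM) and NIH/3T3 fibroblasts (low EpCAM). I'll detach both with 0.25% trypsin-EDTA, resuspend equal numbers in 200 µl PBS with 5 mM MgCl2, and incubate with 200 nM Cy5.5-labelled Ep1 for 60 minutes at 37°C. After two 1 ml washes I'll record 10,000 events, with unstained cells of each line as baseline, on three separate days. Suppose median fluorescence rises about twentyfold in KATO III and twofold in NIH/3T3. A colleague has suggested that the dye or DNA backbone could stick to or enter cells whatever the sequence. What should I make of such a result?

Several components could produce fluorescence without sequence recognition. Cy5.5 has a large aromatic surface that can associate with membranes, magnesium helps DNA approach negatively charged surfaces as well as fold, and the buffer contains no competitor DNA or protein. An hour at 37°C also permits endocytosis, and washing cannot remove internalised label. However, the fibroblasts experience all of this and rise only twofold. Assuming similar autofluorescence, the added signal is about nineteen baseline units in KATO III against one in NIH/3T3. Differences in size and uptake could plausibly give a factor of a few, but nineteenfold is much less likely.

Trypsin-EDTA does more than detach cells, since it can also clip surface proteins, including EpCAM. Losing the binding site would reduce the KATO III signal, so this is a poor explanation for a strong positive result. Carried-over EDTA should be small against 5 mM magnesium once the cells have been pelleted and resuspended.

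Trypsinisation followed by an hour in protein-free PBS may also leave some cells permeable, and these take up labelled DNA readily. To shift the median twentyfold, though, around half or more of the gated KATO III cells would have to be damaged on each day while the fibroblasts were spared. That is unlikely and would usually show in the scatter plots.

The result would best be read as preferential binding of Ep1 to KATO III, possibly with internalisation, consistent with EpCAM recognition. The colleague's mechanism may well explain the twofold fibroblast signal, but is unlikely to explain most of the twentyfold rise. A scrambled Cy5.5-labelled 90-mer on KATO III would measure that contribution directly. Because the lines differ in species and many surface proteins, naming EpCAM as the cellular target would additionally require loss of binding after EpCAM knockdown or knockout.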